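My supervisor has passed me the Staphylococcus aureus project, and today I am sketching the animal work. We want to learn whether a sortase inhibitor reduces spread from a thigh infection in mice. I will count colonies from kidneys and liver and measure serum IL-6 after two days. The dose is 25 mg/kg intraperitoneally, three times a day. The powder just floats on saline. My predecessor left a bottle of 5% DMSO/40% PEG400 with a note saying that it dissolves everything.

Dissolving everything is the wrong first test. What I need most is a liquid that leaves this infection alone. With Pseudomonas aeruginosa, PEG400 blocks growth at about the strength in that bottle, and repeated injections of the blend can cut organ counts and inflammation without going near the infected site. That rests on limited animal work, and staphylococci may behave differently. Still, both solvents are anti-inflammatory, and IL-6 is one of my endpoints.

Could I just give the controls the same bottle? If it curbs the spread, my controls will be half cured, and a compound that only disarms bacteria will have little left to show. I might abandon a working drug. Using untreated mice as the comparison would err in the other direction.

So the bottle stays on the shelf, and I start with hydroxypropyl-β-cyclodextrin. At 10 mL/kg, I need 25 ÷ 10 = 2.5 mg/mL. I will prepare 10–20% w/v in sterile water, tip in the dry inhibitor and stir until it clears. After checking pH and tonicity, I will sterilize it by filtration and have the drug level measured both fresh and after storage. My reserves are a hydroxypropylmethylcellulose suspension and cottonseed oil, with intravenous use ruled out for both.

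Next I have to test whichever one I pick, since none is automatically harmless. I will grow our own S. aureus isolate with the separate excipients, with the assembled vehicle and with neither, making sure the broth is equally rich in every well. I care about sluggish curves as well as flat ones.

The real verdict comes from infected mice. They will get vehicle or a matching volume of saline, intraperitoneally and three times daily for two days, followed by the same kidney, liver and IL-6 measurements. The vehicle passes only if it moves them much less than I expect the inhibitor to.

The definitive experiment keeps its saline and vehicle arms. If I end up needing some DMSO or PEG, I will hold the summed exposure to a minimum and budget enough mice for the shrunken effect.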